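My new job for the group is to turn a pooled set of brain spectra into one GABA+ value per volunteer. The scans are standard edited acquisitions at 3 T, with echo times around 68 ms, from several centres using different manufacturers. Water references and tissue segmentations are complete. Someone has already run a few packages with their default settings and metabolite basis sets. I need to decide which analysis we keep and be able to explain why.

A difference spectrum comes from subtracting scans with and without an editing pulse near 1.9 ppm. That pulse also edits macromolecules, so they end up providing around half the peak at 3.0 ppm. A feature at 3.2 ppm survives too, for uncertain reasons, especially on Siemens systems.

With only metabolites in the basis, where do those signals go? They might remain in the residual, which is ugly but fairly harmless. They might pull the baseline up, probably costing me real signal. Or GABA might broaden and swallow them, giving a beautiful fit with values that are probably too high and track individuals less well. Sorting by residual would steer me towards that last case.

My first and biggest task is therefore to see what each GABA curve covers. I'll draw the group-average data, components, baseline and residual on shared axes, vendor by vendor. Anything extending over 3.2 ppm is suspect, and so is a baseline climbing into the 3.0 ppm peak. Among existing fits, I'd keep one with neither fault, however untidy.

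Where I can rerun, I'll give the macromolecules their own Gaussian at 3.0 ppm, with two-proton scaling and a 14 Hz full width at half maximum. The baseline stays stiff, and GABA+ becomes the sum of the two components. I expect a small benefit, and I must look again for broadening.

Next I can use the fact that grey matter has more GABA than white. I need water-referenced values before tissue correction, which would alter that relationship. Within each method, I'll multiply every centre's values by the overall median over that centre's median. Then I'll drop bivariate outliers, rank-correlate with grey matter fraction, and bootstrap volunteers to see whether any method clearly lags.

That is only indirect evidence of accuracy. If numbers are low or tissue fractions barely vary, I'll go by the drawings.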